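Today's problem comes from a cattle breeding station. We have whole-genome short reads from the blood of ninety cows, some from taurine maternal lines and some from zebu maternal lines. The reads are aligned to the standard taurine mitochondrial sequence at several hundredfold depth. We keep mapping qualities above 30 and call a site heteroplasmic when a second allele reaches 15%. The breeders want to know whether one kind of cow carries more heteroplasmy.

Before you count anything, remap each cow to a reference from her own maternal lineage. Otherwise, expect the zebu lines to score higher simply because they lie farther from the reference. Your depth and filters do not prevent this. One untested explanation is that true reads drop out in divergent stretches, leaving nuclear copies of mitochondrial DNA a larger share.

So use that first alignment to build a coding-region tree and assign lineages, keeping even the noisy animals. Choose a complete, clean sequence near the root of each lineage. Then map every cow to each reference separately, with identical settings, and count mixed and missing coding positions. Within each lineage, compare the references using a rank test. If both lineages look worse on the other's sequence, you have evidence of reference bias, and you can see its size in your pipeline.

Now answer the breeders from the matched alignments alone, reporting results before and after any outlier exclusion. What if the gap vanishes? That points to an artifact, although it does not prove that true heteroplasmy is equal.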